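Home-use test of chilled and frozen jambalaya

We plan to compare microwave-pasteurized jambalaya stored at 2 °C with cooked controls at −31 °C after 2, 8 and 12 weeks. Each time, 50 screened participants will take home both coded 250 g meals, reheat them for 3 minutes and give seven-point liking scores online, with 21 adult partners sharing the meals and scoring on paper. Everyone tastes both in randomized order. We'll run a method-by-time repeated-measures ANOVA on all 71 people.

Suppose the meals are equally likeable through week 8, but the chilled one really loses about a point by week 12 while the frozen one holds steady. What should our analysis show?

Partners answering on paper might score higher or lower than screened participants, but everyone rates both meals, so that offset cancels from the chilled-versus-frozen difference. Even if partners noticed only half the decline, the pooled gap would still be about 0.85 points. Assuming individual differences have a standard deviation of roughly 1.5, the standard error with 71 people is about 0.2, so the loss should be readily detectable.

The analysis should show a significant method-by-time interaction, with similar liking at weeks 2 and 8, then the chilled meal about a point lower at week 12 while the frozen one holds steady. Any main effects would largely reflect that final drop.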